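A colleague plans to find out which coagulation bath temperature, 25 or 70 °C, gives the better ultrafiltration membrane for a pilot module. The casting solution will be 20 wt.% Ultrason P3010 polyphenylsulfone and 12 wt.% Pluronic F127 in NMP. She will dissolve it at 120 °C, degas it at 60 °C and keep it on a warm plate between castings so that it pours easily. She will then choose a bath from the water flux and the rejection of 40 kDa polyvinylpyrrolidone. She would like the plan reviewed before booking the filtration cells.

Add a chill to about −16 °C after degassing, and remove the warm plate. This mixture demixes on heating and is two-phase from room temperature to about 200 °C, so as planned she would be choosing a bath using films cast from a cloudy solution.

She should finish all the heating, cool the flask, seal it and chill it, trying overnight first. It should then return to 20–25 °C, still sealed and unheated, and it will turn clear. Any remaining haze calls for a longer chill. The clarity may be temporary, so both baths should be ready beforehand. Chilling gives her a castable solution, although it is not known to improve the finished membrane.

Her two measurements are the right ones. At this additive level, the hotter bath tends to raise flux by anything from nothing to nearly double, while rejection falls by about 5–10 percentage points.

She should book the cells and cast both sets promptly from one cleared batch at room temperature, checking its clarity before each sheet.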